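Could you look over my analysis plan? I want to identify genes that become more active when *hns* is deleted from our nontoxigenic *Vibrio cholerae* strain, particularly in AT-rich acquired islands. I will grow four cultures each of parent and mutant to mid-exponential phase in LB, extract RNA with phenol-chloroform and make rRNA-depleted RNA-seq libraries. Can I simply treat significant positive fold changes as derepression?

Yes, standard differential expression analysis suits this experiment.

Those islands do need special handling in IPOD-HR, which collects crosslinked DNA from the phenol-chloroform interphase. There, in at least one strain of your species, some quiet, AT-rich regions overlapping H-NS sites are depleted, so domains of both signs must be called. You will be sequencing RNA from the aqueous phase. Nothing in your measurement depends on recovering DNA at the interphase, and a fold change has its usual meaning.

Harvest both genotypes at matched density, treat the RNA with DNase and spread the genotypes evenly across preparation batches. Count reads per gene, check that replicates cluster, and confirm that reads from the deleted part of *hns* are absent in the mutant. Fit the raw counts in DESeq2 or edgeR with the parent as the reference. H-NS binding data can later help you separate direct targets from downstream effects.

Take genes with a positive log fold change and an adjusted p-value below 0.05 as your derepressed set, and map those onto the islands.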